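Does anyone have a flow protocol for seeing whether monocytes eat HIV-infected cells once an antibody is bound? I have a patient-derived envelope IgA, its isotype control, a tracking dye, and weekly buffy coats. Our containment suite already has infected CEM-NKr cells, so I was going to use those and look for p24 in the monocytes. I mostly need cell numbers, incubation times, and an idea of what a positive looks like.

The choice that matters most is your target, so take primary CD4+ T cells from those buffy coats. Even well-infected CEM-NKr cells can give nothing above background, making a working antibody seem useless. They are bulkier than monocytes and probably just cannot be wrapped up, whereas primary T cells are small enough.

Here is the workflow.

1. Negatively select the CD4+ cells and stimulate them for 48 hours with phytohemagglutinin. Harvest on day three or four after infection. You only need 10–40% of the live cells to stain for p24.
2. Give 30,000 targets per well 30 minutes at 37°C with your IgA, trying 0.05–1 µg/mL initially. Set up the isotype at matching doses, plus wells without antibody.
3. Put in 90,000 dyed monocytes and leave them for three hours. Reading before two hours may miss the response.
4. Wash, label surface CD3, fix, permeabilize, and label p24, in that order.
5. Gate on the dye, then use the wells without antibody to place the p24 threshold.
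6. Calculate specific phagocytosis as percent p24-positive monocytes with your IgA minus percent p24-positive monocytes with the isotype.

A good positive rises with dose and levels off, at very roughly a tenth to a fifth of monocytes over a background of a few percent. That guide rests on thin evidence, so do your own titration and time course. The positive cells should have no surface CD3, or you may be counting attached T cells. Microscopy helps establish that they contain whole cells rather than debris or virions. Also check for CD89 before ever substituting THP-1 effectors, since IgA depends on it.

Not every lab sees the same thing with CEM-NKr. If you would like to keep it, test it head to head with primary targets before trusting any negative.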